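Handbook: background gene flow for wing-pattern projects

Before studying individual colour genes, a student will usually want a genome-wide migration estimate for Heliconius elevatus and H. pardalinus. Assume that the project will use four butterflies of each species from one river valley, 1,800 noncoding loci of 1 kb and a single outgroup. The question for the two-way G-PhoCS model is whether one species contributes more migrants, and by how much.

Most people would first run one chain and pick the larger estimate. With this pair, that fails above approximately one effective migrant per generation (Nm), where both the amount and the apparent donor vary between chains.

1. Submit the job three times with distinct seeds, since the problem shows up between runs.
2. In each output, multiply each mutation-scaled migration rate by its recipient's θ and divide by 4. This gives Nm in both directions.
3. Line up the outputs without averaging, which would mask any conflict. If they match and lie under about 1, quote them with directions and credible intervals.
4. If they match at higher values, test your settings on simulated data resembling yours. Require that one-way flow is identified and that even exchange shows no false donor, because chains can agree and still be wrong.
5. When high estimates fail either test, keep the conclusion that survives. Record extensive gene flow (Nm > 1), support it with f4 tests or ancestry tracts, and state that the exact amount and main donor are undetermined.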